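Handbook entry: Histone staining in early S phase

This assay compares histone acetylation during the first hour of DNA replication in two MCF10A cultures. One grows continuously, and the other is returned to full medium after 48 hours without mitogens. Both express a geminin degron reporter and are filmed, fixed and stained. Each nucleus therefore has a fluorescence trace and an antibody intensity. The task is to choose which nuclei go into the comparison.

Most people would first select nuclei fixed within an hour of reporter onset. That suits cycling cells. After starvation, however, detectable synthesis trails onset by about an hour, so this selection would compare replicating cells with largely EdU-negative ones.

1. Fit F(t) = a + b·t + c·max(0, t − t0) around each rise. Keep this detector throughout, because changing it shifts the onset, t0.
2. Give filmed wells of both cultures EdU for 10–15 minutes and fix immediately, so that labeling reflects each trace's endpoint.
3. Plot median EdU against time since onset in 20–30 minute bins. Aim for over 50 cells each to steady the medians.
4. Find the delay, d, at which EdU rises and stays above reporter-low G1 background. Treat the cultures separately, because their delays differ.
5. Select nuclei fixed between d and d + 1 hour after onset. Expect roughly the second hour for released cells and the first for cycling cells.

The one-hour delay rests on limited evidence, so declare it as an assumption if you cannot calibrate.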